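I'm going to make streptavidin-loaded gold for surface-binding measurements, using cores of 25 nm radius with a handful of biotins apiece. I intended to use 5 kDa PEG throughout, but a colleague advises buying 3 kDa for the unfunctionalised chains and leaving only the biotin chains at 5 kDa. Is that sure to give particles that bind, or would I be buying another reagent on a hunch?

Yes, it works for the particles you describe. With 5 kDa chains throughout, they remain weak binders even after a hundredfold streptavidin excess. With the 3 kDa background, they attach to a biotin surface upwards of ten times faster, and nanomolar protein is sufficient. Reduced shielding of the biotin is the probable explanation, but the improvement itself is established.

Mix background and biotin thiol-PEG in a 1575:1 molar proportion, which gives nominally five biotins per core. Drip the coated gold into stirred streptavidin to limit cross-linking. Use 17–170 nM protein, corresponding to ten to a hundred times the biotin. I would choose 170 nM, which comes close to micromolar loading in performance.

After washing, confirm activity on a target surface against a blocked control, since particle size cannot reveal a weak batch. Test fouling too if your measurements depend on resisting it.

Keeping your original coat would take 1.7 μM streptavidin to recover most of the binding. Take your colleague's advice and save the protein.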